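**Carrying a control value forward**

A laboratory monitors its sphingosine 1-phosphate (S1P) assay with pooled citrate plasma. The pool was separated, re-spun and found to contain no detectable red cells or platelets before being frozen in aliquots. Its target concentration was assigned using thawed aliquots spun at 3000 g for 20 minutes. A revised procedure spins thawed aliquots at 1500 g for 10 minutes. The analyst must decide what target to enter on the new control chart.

Centrifugation affects plasma S1P chiefly through the cells that store it. When whole citrate blood is spun gently, retained platelets give high readings. A moderate spin lowers them, provided counts confirm platelet removal, while 2000 g or more for 20 minutes can raise them slightly again, possibly through erythrocyte compression. Experience of this rise varies among laboratories, so a change in blood separation should be checked with counts and split samples.

This pool, however, was free of both cell types before freezing. Neither spin of a thawed aliquot has platelets to remove or erythrocytes to compress. Its S1P is carried mainly by apolipoprotein M on HDL and by albumin, which do not sediment at these forces. The existing target therefore applies, and the analyst proceeds in the ordinary way.

1. Enter the established mean and control limits on the new chart without a conversion factor.
2. Thaw and mix an aliquot from the same lot, spin it at 1500 g for 10 minutes, and sample the supernatant.
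3. Precipitate proteins with methanol and measure by LC-MS/MS, using co-eluting deuterated S1P as the internal standard. C17-S1P can elute earlier and experience different ion suppression.
4. Quantify against calibrators prepared in fatty-acid-free albumin, because standards in pure methanol can read low.
5. Handle the nominal 10% citrate dilution exactly as it was handled when the target was assigned.
6. Plot the result, record the date of the procedural change, and apply the usual acceptance rules. If a control fails, investigate calibration, extraction and storage as on any other day.

Lowering the target to allow for the shorter spin would introduce an error. Correct runs would appear high, and a real downward drift in the assay could pass unnoticed.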